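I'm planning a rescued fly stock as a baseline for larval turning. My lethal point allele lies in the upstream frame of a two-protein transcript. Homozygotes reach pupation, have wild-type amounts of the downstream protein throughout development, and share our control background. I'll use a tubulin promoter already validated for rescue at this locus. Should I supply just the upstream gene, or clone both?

People will ask first whether the promoter is adequate, but yours is already known to rescue.

Two products from one message does bring to mind mutations that take out more than their named target. Legionella lacking one export adaptor, for example, also lose a core secretion protein as growth ends, making the adaptor seem more necessary than it is. In flies, moi^1 reduces its partner dTgs1 to roughly half, so restoring only moi yields survivors that move poorly.

For that to spoil a baseline, though, the allele must actually deplete the partner. Your homozygotes have normal amounts, and the mutation doesn't change that protein's sequence. This is exactly when single-gene rescue is appropriate. Supply the upstream gene alone, and compare turning with your controls as you would for any new stock.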